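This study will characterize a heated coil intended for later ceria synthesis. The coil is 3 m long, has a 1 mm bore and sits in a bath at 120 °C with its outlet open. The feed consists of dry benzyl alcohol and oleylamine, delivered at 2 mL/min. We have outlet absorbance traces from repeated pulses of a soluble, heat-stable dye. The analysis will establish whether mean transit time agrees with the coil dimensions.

These traces arise as liquid carries each dye pulse along the tube, spreading it because the center moves faster than the edges. Their mean reflects volume divided by flow, provided the channel stays open and full of liquid.

That condition fails when a cerium precursor forms oxide and clogs the hot tube. Such runs call for a water co-feed that is allowed to boil, and the steam then invalidates calculated residence times. Our feed, however, holds neither cerium nor water, and both solvents are far below boiling. Nothing will deposit or generate steam, so we will use the ordinary single-phase analysis.

We will subtract each baseline and calculate mean transit as Σ(tA)/ΣA, where A is absorbance sampled at evenly spaced times t after injection. After deducting the delay in the connections, we will compare this with πr²L/Q. For radius r of 0.5 mm, length L of 3 m and flow Q of 2 mL/min, that is about 71 seconds, or slightly less allowing for thermal expansion. We will report the mean and spread across pulses.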